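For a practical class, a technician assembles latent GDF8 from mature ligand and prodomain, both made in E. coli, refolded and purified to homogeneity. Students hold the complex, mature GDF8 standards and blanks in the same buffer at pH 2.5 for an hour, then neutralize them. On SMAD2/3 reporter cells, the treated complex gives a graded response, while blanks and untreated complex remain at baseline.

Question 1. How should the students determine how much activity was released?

Read the treated complex directly from the mature GDF8 curve. First, subtract the blank from all readings and fit a sigmoidal curve to the standards. Next, select sample dilutions that lie on the rising part of that curve, away from both baseline and plateau. Convert each response to a concentration and multiply by its dilution factor, including any volume of acid and base not already accounted for. Check that the corrected values agree, then average them and give the spread among replicates. The untreated complex is at baseline, so there is no measurable starting activity to deduct.

Question 2. When would that calculation mislead, and why is it sound here?

It can mislead when the complex is only partly purified from mammalian conditioned medium. Such material contains host proteins, possibly including latent TGFβ, that may stimulate the same reporter after acidification. One then counts only the activity blocked by the selective antagonist GASP1, and checks it against an acid-treated mock purification and activation by the protease TLL2.

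These students have two pure proteins made in bacteria, which produce no TGFβ or activins. No conditioned medium entered the tube, so there is no host ligand for acid to uncover. The treated blanks also show that the pH shift creates no signal, and the standards have had the same handling as the sample. The ordinary calculation is sufficient.

Question 3. What should the students write as their result?

They should state acid-released activity in mature GDF8 equivalents per volume of original stock, along with the activation conditions. This is the concentration of standard that would give the same response. It does not establish the mass of ligand set free, because GDF8 can be active while still attached to its prodomain.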